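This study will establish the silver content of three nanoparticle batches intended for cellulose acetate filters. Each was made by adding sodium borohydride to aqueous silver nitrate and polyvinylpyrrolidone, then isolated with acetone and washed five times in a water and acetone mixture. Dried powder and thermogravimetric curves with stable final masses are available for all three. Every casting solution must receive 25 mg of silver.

Thermogravimetric residues will be reported only as upper bounds on silver. Sodium borate from the reductant can reprecipitate during each acetone wash and survives heating, so neither washing nor a stable mass demonstrates purity.

A weighed portion of each batch will be digested in nitric acid and assayed by plasma emission spectroscopy. The powder dose will be 25 mg divided by that batch's measured silver fraction. Any assay falling short of the residue will prompt boron and sodium analysis. No fixed correction will be used, because typical borate levels are poorly established.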